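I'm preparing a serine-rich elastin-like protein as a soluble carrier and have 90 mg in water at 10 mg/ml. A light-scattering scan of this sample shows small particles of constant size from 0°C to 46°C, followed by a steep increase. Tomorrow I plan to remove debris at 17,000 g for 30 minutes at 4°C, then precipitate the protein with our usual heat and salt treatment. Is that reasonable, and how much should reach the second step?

Scans like yours arise because warming makes elastin-like chains associate into larger particles, which diffuse more slowly. The temperature at which apparent size starts climbing marks the onset of aggregation for that concentration and solvent.

Cold-spin duration matters when this onset lies close to the centrifuge temperature. Early aggregates then sediment progressively, and a half-hour run can cost around a third of the product, making a shorter run worthwhile. Your sample stays unchanged up to 46°C, more than 40 degrees above the spin temperature, and you measured it at working concentration. Slight rotor warming cannot close that gap.

Go ahead with the full 30 minutes at 4°C. Expect close to 90 mg in the supernatant, less ordinary handling losses and any liquid trapped in the debris. There is no reason to screen spin times or add a solubilizer. Decant the supernatant, apply your usual heat and salt treatment, centrifuge warm, and redissolve the pellet in cold water. Confirm purity on your routine gel.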